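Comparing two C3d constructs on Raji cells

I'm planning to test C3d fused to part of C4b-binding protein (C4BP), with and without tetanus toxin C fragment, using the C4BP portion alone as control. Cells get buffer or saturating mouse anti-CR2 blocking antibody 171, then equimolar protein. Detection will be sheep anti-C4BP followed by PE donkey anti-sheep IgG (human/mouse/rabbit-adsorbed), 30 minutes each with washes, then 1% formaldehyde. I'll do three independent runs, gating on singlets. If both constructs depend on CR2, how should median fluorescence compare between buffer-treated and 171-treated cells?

Let's follow the signal from the cell outwards. The fusion lands on CR2 through C3d, the sheep antibody finds its C4BP portion, and the donkey antibody brings in PE. Antibody 171 occupies the C3d-binding region, so it should break that chain at the first link.

Could the fusion attach somewhere else? The C4BP portion might stick to cells, but we measure that directly with C4BP alone. Tetanus C fragment binds complex gangliosides, which are chiefly abundant on neurons, so we expect little from that route on Raji cells. If it did contribute, we would see a residual signal only with the construct that contains it.

Could we lose the signal, or the block, along the way? Single C3d contacts are fairly short-lived, but an oligomerising C4BP portion gives several contacts per particle, which should hold through the staining and washes until fixation. The same avidity could let some fusion compete with 171, but a saturating, prebound antibody has a strong advantage, especially if we leave it present during binding.

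Now we can ask where else the PE could go. Blocked cells are coated with mouse IgG, so a secondary that recognised it would add fluorescence exactly where we expect a fall. To hide the block, that cross-reaction would have to rival the specific signal. Our secondary is adsorbed against mouse IgG, so this is very unlikely, and its human adsorption also covers the cells' own immunoglobulin. Comparing the C4BP-only tubes with and without 171 would reveal any remainder.

So, if both constructs depend on CR2, we should see high median fluorescence in buffer-treated cells and a large fall with 171, to near the C4BP-only background, for both. The control should stay low in either condition. The two unblocked signals need not match, since the extra fragment may alter access for binding or detection, so we compare each construct with its own blocked sample.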